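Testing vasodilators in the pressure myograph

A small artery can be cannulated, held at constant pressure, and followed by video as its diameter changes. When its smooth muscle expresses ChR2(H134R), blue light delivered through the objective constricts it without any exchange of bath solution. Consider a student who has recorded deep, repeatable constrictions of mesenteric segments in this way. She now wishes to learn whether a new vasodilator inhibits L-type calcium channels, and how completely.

A deep constriction is a poor guide to the right stimulus. Under strong illumination, an artery contracts almost fully even with its L-type channels blocked, apparently because ChR2 supplies calcium directly. An effective drug then looks weak. ChR2 also carries protons, and prolonged bright light alkalinizes the muscle. Vessels without the opsin expose neither problem. The stimulus must therefore be chosen from two light-response curves, one of them recorded under saturating block.

Begin by measuring 470 nm irradiance at the vessel plane. An objective concentrates light, so neutral density filters may be needed to reach a steady 0.01 mW/mm². Step from there to about 7 mW/mm², spacing the levels closely below 0.2 and holding each for about seven minutes to reach a plateau. Repeat with 1 µM nifedipine, having shown that it nearly eliminates constriction to KCl. Nifedipine may relax myogenic tone, so measure each constriction from the diameter just before illumination.

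Fit each series to C = Cmax/[1 + (EL50/I)^s], in which C is constriction, I is irradiance, EL50 is the half-maximal irradiance, and s is the slope. The blockable fraction is 1 − C(nifedipine)/C(control). Find the greatest irradiance at which this is still about 0.95, and work below it, although the constriction will be modest. Any setting above 0.1 mW/mm² also requires a demonstration that intracellular pH holds steady.

Test the vasodilator on fresh segments alongside a nifedipine control, lowering the light if that control constricts appreciably. Establish that the drug survives illumination, and confirm its action by recording calcium currents, since a smaller constriction does not identify a target.

The direct calcium route is a pharmacological inference, and no intensity limit is universal. Mesenteric arteries may need about three times as much light as aorta. Each vessel type, mouse line, and instrument needs its own calibration.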